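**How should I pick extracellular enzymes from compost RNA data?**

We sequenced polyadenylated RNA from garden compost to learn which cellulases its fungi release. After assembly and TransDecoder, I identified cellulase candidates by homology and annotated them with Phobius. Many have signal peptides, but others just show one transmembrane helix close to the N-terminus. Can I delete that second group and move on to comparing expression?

**Best answer:** First trim each of those proteins to the closest methionine upstream of its helix, then rerun Phobius. TransDecoder sometimes includes sequence from before the real start codon, which can make a signal peptide look like a transmembrane segment. Deleting the group now could cost you real extracellular cellulases.

Keep and label the ones that acquire a signal peptide, and leave any without a suitable methionine undecided. Support for this fix is anecdotal, and true anchors can pass too, so see whether related cellulases begin where your shortened sequences do.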